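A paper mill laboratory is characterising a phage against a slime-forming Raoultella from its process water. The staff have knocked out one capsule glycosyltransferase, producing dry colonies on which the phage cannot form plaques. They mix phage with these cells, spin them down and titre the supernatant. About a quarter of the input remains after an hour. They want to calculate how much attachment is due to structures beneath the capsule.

Start with what removes phage from the liquid. For excess cells at density N, simple irreversible binding gives dP/dt = −kNP, so the adsorbed fraction is 1 − exp(−kNt).

In a mutant, k is approximately k(residual polymer) + k(other). Crediting everything to deeper structures sets the first term to zero. Dry colonies cannot justify that, because even a mutant lacking the initiating transferase WcaJ may retain large polysaccharide.

Slow binding also accumulates. If kN were 0.025 per minute, about a fifth would bind in 10 minutes and over three quarters in an hour. An identical-looking mutant without the polymer might bind almost nothing. One titre cannot separate the two terms, which leads to these steps.

1. **Vary the first term.** Compare the parent with two or more different capsule mutants, ideally adding a spontaneous rough, resistant one. This matters most.
2. **Observe the polymer.** Extract about 10⁹ CFU per strain in hot phenol and water, clear protein and nucleic acid, ethanol-precipitate, ultracentrifuge away lipopolysaccharide (LPS), and dialyse. Compare size distributions by 12% SDS-PAGE with alcian blue, and silver-stain LPS separately. Totals mislead when LPS rises as capsule falls.
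3. **Vary time.** At equal N, sample through 60 minutes, including minute 10, stopping productive hosts before progeny appear. Calculate 100 × (1 − free titre / time-matched cell-free titre).
4. **Separate binding from infection.** Record plaques apart from hazy spots, which may be enzymatic.

Uptake confined to polymer-bearing mutants favours the first term, especially if a non-binder retains LPS and candidate proteins. Uptake without detectable polymer favours the second and warrants double mutants.

This argument shows what is possible, but experimental support is narrow and varies between laboratories. Test it in Raoultella by identifying the polymer with antiserum or a specific depolymerase, complementing each deletion, and measuring expression of adjacent genes.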